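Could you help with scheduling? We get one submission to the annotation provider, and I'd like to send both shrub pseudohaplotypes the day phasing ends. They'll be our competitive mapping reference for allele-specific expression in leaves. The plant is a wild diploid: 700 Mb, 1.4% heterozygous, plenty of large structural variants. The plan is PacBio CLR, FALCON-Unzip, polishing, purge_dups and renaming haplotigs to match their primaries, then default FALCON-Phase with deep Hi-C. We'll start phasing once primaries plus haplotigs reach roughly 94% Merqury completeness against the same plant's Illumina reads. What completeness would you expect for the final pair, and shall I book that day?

The 94% describes primaries plus all haplotigs, so what matters is how much of that sequence survives phasing. FALCON-Phase aligns haplotigs to their primaries, uses the accepted placements to define phase blocks, and assigns the two versions of each block using Hi-C. Everywhere else, both outputs receive the same primary sequence. Haplotigs that fail placement, or are filtered for overlapping others, can therefore count toward your 94% and appear in neither pseudohaplotype.

Your plant makes that a substantial risk. Large structural variants can break up alignments, and sequence moved over by purge_dups may overlap existing Unzip haplotigs. Renaming solves the bookkeeping but doesn't make those contigs placeable. Deep Hi-C won't rescue them, since it only phases the blocks that were accepted. Residual CLR errors are less of a concern here, because their cost is already reflected in your starting score.

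For scale, 1.4% heterozygosity spread evenly would affect about a quarter of 21-mers, so one perfect haplotype would score around 80%, or somewhat higher with clustered variants. Your remaining 14 points or so come from the alternate alleles. Losing a quarter of that contribution would leave about 90%, and losing half would leave 87%. Those are illustrations, as I can't predict your placement rate, but 94% is effectively a ceiling and I'd expect less.

That loss matters for competitive mapping. Wherever an alternate allele disappears, the two references are identical, so reads tie and the gene becomes uninformative. Partial loss can also bias allele counts. Both assemblies could still have the right length and look perfectly healthy.

I wouldn't book your one submission for that day. Leave about a week, and run Merqury on the two final pseudohaplotypes together against the same Illumina database. If they stay close to the input score and the missing haplotigs carry few genes, submit immediately. If they fall appreciably, recover the excluded haplotigs, remove redundant copies, and include them as alternate contigs in both the annotation submission and the mapping reference, moving the date if necessary.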